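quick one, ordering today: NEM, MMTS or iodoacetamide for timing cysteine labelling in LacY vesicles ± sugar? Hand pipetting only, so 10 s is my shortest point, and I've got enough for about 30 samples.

Order NEM. It crosses the vesicle membrane readily, gives an adduct that survives a DTT quench, and is the standard reagent for LacY, so you will have published results to compare with. MMTS reacts inconveniently fast with exposed cysteines and comes off with DTT, so choose it only if you want reversibility. Iodoacetamide is much slower and more polar, making it a fallback for a very exposed site.

I would use 100 mM potassium phosphate, pH 7.5, with 10 mM magnesium sulfate at 25 °C. Preincubate for five minutes with or without 10 mM TDG, start with 0.5 mM NEM, and quench with 20 mM DTT, already loaded in a second pipette. Make the NEM fresh, and wash any storage reductant out of the vesicles first.

Spend four samples on a pilot, at 10 and 60 seconds with and without sugar. Aim for a half-time of 30 to 60 seconds in the faster condition. If labelling is mostly over by 10 seconds, drop to 50 µM NEM, provided it stays in good excess over total vesicle thiols, or work on ice.

Then use 24 samples for six times in duplicate under both conditions, for example 0, 10, 30, 90, 270 and 900 seconds, adding DTT before NEM for the zeros. Keep the last two for fully labelled references. Fit exponentials with a shared plateau and divide the observed rates by the NEM concentration.

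Make sure today's order covers the readout too. You need either radiolabelled NEM, or plain NEM followed by a fluorescent or PEG maleimide to measure the remaining free cysteine. For the latter, wash out the DTT thoroughly, then label in SDS.

If you are studying an introduced cysteine, check whether your construct retains Cys148. Sugar strongly protects it from NEM, and alkylating it blocks binding, which would confound your comparison. If Cys148 is itself the target, expect much slower labelling with TDG.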